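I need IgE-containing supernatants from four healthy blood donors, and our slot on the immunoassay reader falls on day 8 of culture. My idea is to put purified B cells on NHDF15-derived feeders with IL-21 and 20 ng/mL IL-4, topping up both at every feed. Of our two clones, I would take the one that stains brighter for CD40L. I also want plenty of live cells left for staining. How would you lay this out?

Take the dimmer clone and use far less IL-4. You need IL-4 for IgE, but it lowers the viability and yield of human blood B cells on these feeders with IL-21, and viability suffers even at 1 ng/mL. The loss is greater on the high-CD40L clone. The low clone gives better first-week survival and expansion, and it delivers IgE by day 8.

The day before you start, seed about 4,000 low-CD40L feeders per well of a 96-well plate. Use RPMI-1640 with glutamine, 10% FBS, 55 μM 2-mercaptoethanol, 10 mM HEPES, 1 mM sodium pyruvate and 1% penicillin/streptomycin.

On day 0, give each well 1,000 CD19+ cells, 10 ng/mL IL-21 and IL-4 at a starting dose of 0.1–1 ng/mL. That is the only time IL-4 goes in. When you exchange half the medium on days 3 and 5, top up IL-21 alone.

On day 8, collect the supernatants from these low-CD40L wells for your IgE assay, count live and dead cells, and take the rest for staining.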